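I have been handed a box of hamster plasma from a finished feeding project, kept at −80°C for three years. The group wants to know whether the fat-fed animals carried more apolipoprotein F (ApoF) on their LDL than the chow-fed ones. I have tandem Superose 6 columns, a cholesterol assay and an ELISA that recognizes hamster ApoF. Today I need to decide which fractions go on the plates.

My profiles will reflect both the animal and the freezer. In human plasma at −80°C, ApoF slowly leaves LDL and elutes near 96 kDa, while the 470 kDa HDL-associated pool appears unchanged. Plating only LDL could therefore miss most of what I want. I will assay from before LDL to beyond albumin and add the LDL and 96 kDa amounts, leaving out the HDL pool. Even the human evidence is thin, so before trusting that reconstruction in hamsters, I will confirm that their fresh plasma lacks the late peak.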